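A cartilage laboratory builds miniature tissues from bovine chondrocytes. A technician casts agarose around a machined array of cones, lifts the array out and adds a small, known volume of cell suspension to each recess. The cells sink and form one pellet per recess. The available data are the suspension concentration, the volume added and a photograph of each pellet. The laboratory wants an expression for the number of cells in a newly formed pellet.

Begin by following the cells. A volume v at concentration c nominally contains cv cells. Actual delivery, D, can differ, so estimate it by averaging counts of about ten dispenses from a stirred stock.

Before appreciable division or cell breakdown, each delivered cell is either in the pellet or elsewhere in the recess. Calling these counts P and E gives D = P + E. Therefore:

**P = D − E, and the collected fraction is f = 1 − E/D.**

Since E cannot be negative, D is an upper bound on P. Equating them assumes that E is zero, which seems reasonable because agarose is nonadhesive. However, extracting the cones can leave a ragged surface on which sinking cells come to rest without adhering. Neither polishing nor coating guarantees otherwise, and most cells caught this way may still be there days later.

The resulting overestimate is a factor of D/P = 1/f. Stranding a tenth gives about 1.1, and stranding half gives 2. Both are plausible, but the evidence is sparse and depends on mold and cell type, so E must be observed.

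A pellet photograph cannot supply E, because the walls are out of focus. At a stated starting time, image the full depth of several recesses per casting batch and count all unincorporated cells. Fluorescent labeling of spare samples helps. Calculate P, then test it against nuclear counts from a few early pellets. Report it apart from the seeded number, with standard deviation, number of recesses and time. Without E, report only seeding and say incorporation was unmeasured.

If E is large or variable, consider eliminating the extraction step. Dispense 100 µL of 1.5% agarose at 40 °C per well of a 96-well plate. From a centered, flat-tipped needle of 260 µm bore, 3 mm above the surface, blow filtered 25 °C air for 30 seconds at about 10 L/min. Balance flow against distance, since a weak, distant jet leaves no proper hollow and a strong, close one causes oscillation. Image again, and set P = D only if E is essentially zero.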